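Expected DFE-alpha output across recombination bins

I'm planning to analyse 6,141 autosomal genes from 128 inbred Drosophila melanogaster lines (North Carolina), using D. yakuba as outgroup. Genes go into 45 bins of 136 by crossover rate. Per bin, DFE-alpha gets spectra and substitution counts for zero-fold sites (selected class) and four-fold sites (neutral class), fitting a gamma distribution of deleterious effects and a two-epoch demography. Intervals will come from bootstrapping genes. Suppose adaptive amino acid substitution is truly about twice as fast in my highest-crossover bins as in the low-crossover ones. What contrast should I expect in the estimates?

Expect roughly a twofold contrast in the estimated adaptive rate, ωa, between the highest- and low-crossover bins. The adaptive proportion, α, should also rise, but usually by less. For illustration, doubling the adaptive rate while holding the nonadaptive rate constant takes α from 0.40 to 0.57.

DFE-alpha uses the spectra to predict nonadaptive amino acid divergence and assigns the excess to adaptation. Fitting each bin separately allows for more slightly deleterious variants segregating where recombination is low, while the two-epoch model absorbs much of the distortion shared by the two site classes.

Four-fold sites are not perfectly neutral, so it is worth asking whether stronger codon selection in high-crossover bins could produce the contrast. It lowers synonymous divergence relative to polymorphism, which pushes adaptation estimates upward. However, selection on codon usage in D. melanogaster is weak, with 4Nes of roughly one or less. At that strength, the polymorphism-to-divergence ratio rises by roughly 10% at most, and synonymous divergence falls by up to about 15%. Only the difference between bins affects your comparison. This could steepen the trend modestly, but it is well short of a doubling.

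With 136 genes per bin and 128 lines, individual estimates will scatter, and the bootstrap intervals of neighbouring bins will overlap. Across all 45 bins, you should see a clear rise, with the high-crossover end at about twice the low-crossover end.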